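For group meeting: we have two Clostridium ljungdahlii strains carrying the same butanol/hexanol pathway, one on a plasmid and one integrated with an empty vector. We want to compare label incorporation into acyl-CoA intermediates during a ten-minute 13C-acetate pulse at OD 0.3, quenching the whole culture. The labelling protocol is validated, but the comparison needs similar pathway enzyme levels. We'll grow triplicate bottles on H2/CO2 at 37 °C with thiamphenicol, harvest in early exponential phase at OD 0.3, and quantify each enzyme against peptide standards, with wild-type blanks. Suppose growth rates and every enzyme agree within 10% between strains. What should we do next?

If growth and every enzyme agree within 10%, we need to ask whether anything else could separate the acyl-CoA pools enough to spoil the pulse. Thiamphenicol deserves a thought, since the usual resistance enzyme is an acetyltransferase that spends acetyl-CoA, the very pool our label passes through. But the integrated strain carries an empty vector, so both strains bear that cost. Even if their copy numbers differ, we dose the drug at tens of micromolar, while these cultures push millimolar amounts of carbon through acetyl-CoA. That drain is too small to worry us.

The antibiotic also brings its solvent along. If our stock is in ethanol, the cells could use it as a little extra unlabelled carbon and reducing power. Both strains get the same addition, however, and with matching growth rates they will have had about the same time to use it by OD 0.3. We have no reason to expect a difference between strains from that.

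Acetate itself is a product of growth on H2/CO2, so what the cells have already made will dilute our tracer, and adding more can nudge them towards ethanol formation. Here acetate production is tightly tied to energy supply, so cultures growing equally fast to the same density should have accumulated similar amounts. They then receive the same validated pulse, and quenching the whole culture avoids a spell of gas starvation during harvesting.

Could the agreement itself mislead us? Native enzymes might contribute lookalike peptides, but the wild-type blanks would expose that, and the standards give us actual amounts. We might have expected the plasmid to produce more protein, yet expression need not follow gene dosage, and we measured it at the density and under the selection we will use for labelling.

We can be reasonably sure, then, that the strains are matched well enough for this comparison. Our next step is to run the ten-minute 13C-acetate pulse on both at OD 0.3, under those same growth conditions.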